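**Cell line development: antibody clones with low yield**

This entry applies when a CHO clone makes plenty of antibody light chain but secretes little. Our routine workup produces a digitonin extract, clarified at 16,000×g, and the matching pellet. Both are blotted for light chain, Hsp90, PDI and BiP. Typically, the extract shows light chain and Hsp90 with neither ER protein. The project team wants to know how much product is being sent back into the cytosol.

Light chain travelling to the Golgi sits in vesicles that the routine spin leaves in the extract. PDI and BiP mostly stay behind in the ER and can miss them. Until steps 3 to 5 are done, label the result "upper bound on free light chain extracted".

1. **Permeabilize the cells.** Start with about two million cells in 100 µl of isotonic buffer with 0.01% digitonin for 10 minutes on ice. Retitrate for CHO, because excess detergent opens the ER.

2. **Remove bulk ER.** Spin for 10 minutes at 16,000×g and 4°C. Keep the pellet and an aliquot of extract for comparison.

3. **Ultracentrifuge the rest.** Use 100,000×g for 30 minutes at 4°C and keep both fractions. This step matters most, because it separates vesicle cargo from free protein.

4. **Probe every fraction, adding ERGIC-53 to the panel.** Accept the final supernatant only if it has Hsp90 and lacks PDI, BiP and ERGIC-53. The added marker shows whether the vesicles were removed.

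5. **Challenge both supernatants with trypsin.** Begin at 0.3 mg/ml for one hour at 4°C without detergent, since intact membranes shield their contents. Include a Triton X-100 tube to prove the chain is digestible. For independent confirmation, immunodeplete without detergent beside an irrelevant antibody.

6. **Calculate the soluble cytosolic fraction.** Scale signals to equal cell equivalents so that loading does not distort the ratio, then use final supernatant / (final supernatant + both pellets).

7. **Inspect the pellets if needed.** The ratio excludes cytosolic aggregates and surface-bound chains, which require protease protection and flotation.

8. **Qualify the conclusion.** Check signal peptide cleavage, since free chains may never have entered the ER. Record any proteasome inhibitor, because the result then reflects accumulation rather than normal flux.

Do not borrow a correction factor from another product. Vesicles can supply anything from a small part of the band to all of it, and the supporting evidence is qualitative and from one human cell line. Compare the two supernatants for each product.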